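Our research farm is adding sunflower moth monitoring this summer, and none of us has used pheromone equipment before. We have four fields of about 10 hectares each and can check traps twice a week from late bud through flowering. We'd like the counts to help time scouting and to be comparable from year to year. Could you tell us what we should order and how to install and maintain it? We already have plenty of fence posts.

I'd order plastic delta traps with replaceable sticky liners and lures for sunflower moth, Homoeosoma electellum. Specify the scientific name, because banded sunflower moth needs a different lure. For two traps per field, buy ten traps including spares, 24 lures, about 60 liners, hanging brackets and disposable gloves. Wing traps also work, while bucket traps are better if dust or heavy catches keep fouling the glue. Choose one design and lure supplier and keep them, since switching changes the counts.

Install the traps at late bud, at least a week before the first flowers open. Hang them from your posts at head height of the crop, about 10 to 20 m inside the field and at least 100 m apart, with one toward the prevailing wind and one on the opposite side. Keep the openings clear of leaves and raise the traps as the plants grow. Wearing gloves, put one lure in each, and store spares sealed in the freezer.

At each visit, count and remove the moths. They are slender, buff to gray, and about 1 cm long, with wings held close to the body. Have an extension entomologist confirm your first few. Replace liners every week or two, sooner if dirty, and lures about every four weeks or as the supplier directs, carrying old ones out of the field. Record moths per trap per night, including zeros, along with crop stage and sprays, and compare years by crop stage.

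Common Great Plains guidance treats fewer than one moth per trap per night as low risk and four or more as likely to justify treatment, but check your local thresholds. Start scouting as the first ray petals show, or as soon as catches rise. Go about an hour after sunset with a flashlight and check 20 heads at five spots per field. One to two moths per five plants is a usual action threshold. Migrants can arrive overnight, so scout every two days during early bloom even when catches are low.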